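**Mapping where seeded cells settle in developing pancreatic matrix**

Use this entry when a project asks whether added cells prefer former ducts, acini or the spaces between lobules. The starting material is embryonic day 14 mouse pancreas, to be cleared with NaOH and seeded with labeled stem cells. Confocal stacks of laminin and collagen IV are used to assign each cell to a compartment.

1. Stabilize the freshly dissected organ in newly prepared 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. The whole map depends on this crosslink. Without it, even mild NaOH collapses embryonic matrix and erases the compartments. It comes first because cells still support the matrix and their membranes probably exclude EDC.
2. Remove the cells with 30 minutes of acetone, changed halfway, about 8 minutes of 10 mM NaOH, and 30 minutes with about 500 U of DNase I at 37°C. Agitate, and rinse with ultrapure water after EDC and each later reagent to prevent carryover.
3. Wash for three days in PBS with penicillin and streptomycin, then for 4 hours in medium, to prepare for culture.
4. Confirm cell removal and compare basement membrane outlines with native and uncrosslinked samples, because collapsed scaffolds still contain laminin and collagen.
5. Seed and map, scoring surface cells separately. Cells added on top mostly stay outside or enter large interlobular spaces, so position may reflect access more than preference.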